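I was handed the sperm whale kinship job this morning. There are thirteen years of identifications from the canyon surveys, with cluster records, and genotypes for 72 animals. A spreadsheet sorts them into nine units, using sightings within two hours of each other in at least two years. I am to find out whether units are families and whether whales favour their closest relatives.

What catches my eye is that one membership list covers thirteen years. Under that rule a link lasts forever, so any of these nine could be two units that drifted together, or two matrilines that are frequently apart. Looking for single bridging links won't reassure me, since repeated meetings would connect nearly everyone.

I'll leave the genetics closed and take the years one at a time. For each adequately covered year I need within-unit half-weight indices, 2x/(a+b), with a and b being each whale's days identified and x their days in one coordinated cluster, within about 40 metres. Then I'll run eigenvector modularity, taking roughly 0.3 upward as a sign of division and distrusting placements with absolute eigenvector values below 0.1. If a sparse year shows nothing, I have learned little.

The table I care about most will show the subsets' days together and apart by year. If they start separate and climb to being almost always together, I'll list the original units and write down when they merged. Otherwise I could be averaging two families and understating relatedness. If contact just wobbles, they stay one unit with modules marked. There is no tested boundary and few examples to go on, so I'll run everything lumped and separated.

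Only then do I permute matrices to test relatedness against shared membership. For preferences inside units, I'll use those with every adult female genotyped. My index will be periods clustered together over periods when both were identified, left missing if there are none. Mothers paired with their dependent calves come out, while the calves' other pairings stay. I'll run permutations for two-hour and daily periods, without reading much into null results from a handful of whales.

Finally, I'll lay the modules over the genetic mother-offspring clusters to see whether matrilines explain any correlation. Any between-unit test gets rerun without merging pairs, because one could supply nearly the whole signal.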